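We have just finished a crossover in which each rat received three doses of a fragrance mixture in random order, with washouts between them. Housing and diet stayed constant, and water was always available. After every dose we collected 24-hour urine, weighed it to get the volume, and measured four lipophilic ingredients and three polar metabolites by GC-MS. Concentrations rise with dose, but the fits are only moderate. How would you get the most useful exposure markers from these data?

Most people would first convert everything to amount excreted, expecting tighter fits. That could make most of your panel worse. A whole day's urine under constant conditions has probably averaged out much of the dilution, and weighing cannot recover what dried on the funnel. Your lipophilic ingredients may barely vary with flow. Even the polar metabolites may lose, or improve by just a few hundredths in R², because conversion leaves absorption, metabolism and extraction differences untouched.

Those sizes are thinly supported and may differ in a crossover, so work from concentration and test each compound.

1. Look for a dose effect on volume, which would mean conversion changes the signal too.
2. For detected values, remove dose and period effects from log concentration and log volume. Regress the first set of residuals on the second. Multiplication reduces log scatter only with a slope below −0.5.
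3. Fit concentration and concentration times volume against dose. Bootstrap whole rats, keeping their periods together, and adopt amount only if the R² advantage is convincing.
4. Inspect rank correlation and adjacent doses. Overlap at the top may reflect a plateau.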